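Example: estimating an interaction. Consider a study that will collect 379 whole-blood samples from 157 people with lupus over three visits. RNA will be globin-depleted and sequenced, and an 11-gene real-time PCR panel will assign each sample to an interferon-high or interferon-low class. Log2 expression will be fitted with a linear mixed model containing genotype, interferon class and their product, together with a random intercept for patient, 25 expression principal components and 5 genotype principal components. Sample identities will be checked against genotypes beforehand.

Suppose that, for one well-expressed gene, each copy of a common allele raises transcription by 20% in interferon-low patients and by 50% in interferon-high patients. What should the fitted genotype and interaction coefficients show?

Your model works in log2 units, so the percentages become slopes. A 1.2-fold increase per allele is 0.26, and a 1.5-fold increase is 0.58. Any overall induction of the gene by interferon shifts all three genotypes together and leaves the difference between those slopes intact.

I would first consider whether the 25 expression components could absorb the signal. They will probably capture much of the interferon programme, making the interferon main effect hard to interpret. To remove the interaction, however, they would have to track this particular genotype within each class. One locally regulated gene among more than ten thousand contributes very little to them, so substantial shrinkage is unlikely.

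The measurement range also looks comfortable. A well-expressed gene should give hundreds or thousands of reads, putting counting noise at roughly 3 to 10% or less, against a 2.25-fold span between homozygotes in the high class. A pseudocount is negligible at that level, and sequencing will not saturate over such a range. Assuming a residual standard deviation of 0.3 log2 units and reasonably populated classes, the interaction's standard error would be roughly 0.05 to 0.1, allowing for repeated visits.

Finally, two chromosomes may contribute additively, giving expression ratios of 1, 1.2 and 1.4 in the low class and 1, 1.5 and 2 in the high class. At intermediate allele frequency, that gives slopes near 0.24 and 0.50. The interaction would be about 0.26, a modest change comparable to the sampling error.

Taking your percentages as per-copy fold changes, with interferon-low as the reference and genotype counting the raising allele, you should see a genotype coefficient of about +0.26 and an interaction of about +0.32. Their sum, 0.58, is the slope in interferon-high samples, and the interaction means that each allele's fold effect is 1.25 times larger there.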